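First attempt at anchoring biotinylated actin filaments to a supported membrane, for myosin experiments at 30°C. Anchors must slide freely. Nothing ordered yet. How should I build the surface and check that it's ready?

I'd use DOPC on glass with 0.1 mol% biotinyl-cap-DOPE and about 0.05 mol% fluorescent lipid, linked to the actin through streptavidin. DOPC melts near minus 17°C, so it stays fluid throughout. POPC works equally well. You'll also need #1.5 coverslips, chambers, an extruder, fatty-acid-free BSA, fluorescent phalloidin and some labelled streptavidin.

Mix the lipids in chloroform, dry under nitrogen, and leave under vacuum for at least an hour. Hydrate to 1 mg/mL in 20 mM HEPES, 150 mM KCl, pH 7.4, and extrude 21 times through 50 or 100 nm pores. Sonicate the coverslips in warm 2% Hellmanex, rinse thoroughly, dry, and plasma clean just before use.

Add vesicles at 0.2 to 0.5 mg/mL with 2 mM magnesium chloride for 20 minutes, then wash about ten times. Always leave liquid over the surface, because air destroys the bilayer. Block with 1 mg/mL BSA, add 10 µg/mL streptavidin for ten minutes, and wash well, since free streptavidin bundles biotinylated actin. Using a cut tip, add phalloidin-stabilized filaments with about 1% biotinylated subunits, starting near 100 nM actin. Rinse gently after 15 minutes.

Check each layer at 30°C in your motor buffer. The lipid should look uniform, and a 10 µm bleached spot should recover to about 90% within a minute or so. Streptavidin should also recover, somewhat more slowly. Short filaments should wander and rotate while staying in the TIRF field, and a bilayer without biotin should capture almost none. Poor lipid recovery usually means dirty glass. If only the filaments are stuck, shorten them or cut the biotin lipid five- to tenfold, since every anchor adds drag. If proteins stick nonspecifically, add 1 to 2 mol% PEG2000 lipid and use a PEG-linked biotin.

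For the myosin runs, include 1 to 2 mM MgATP, ATP regeneration and an oxygen scavenger. Spin out dead motors with actin and ATP in high salt beforehand, because they can mimic stuck anchors.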